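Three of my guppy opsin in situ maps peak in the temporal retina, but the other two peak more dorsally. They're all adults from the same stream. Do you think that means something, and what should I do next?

It could be real, but I'd first suspect orientation, since a modest rotation of the mount turns a temporal peak into a dorsotemporal one. Realign all five maps using the ventral embryonic fissure or your dissection mark, and check that left and right eyes were mirrored correctly. If the whole pattern rotates into agreement, that's probably your answer.

Next, look at how sharp the peaks are. On a broad dorsotemporal plateau, counting noise decides where the maximum lands. Replot with identical smoothing and compare the regions holding the top 20% of values. Also inspect the photos for folds, leftover pigment or weak staining in the temporal retina of the two odd fish. Check there in brightfield for gaps in the mosaic, since in situ processing may strip off cones and shift a peak even when the rest label cleanly. Plotting labelled cells as a fraction of all cones in intact patches helps separate opsin expression from cone packing.

If the difference survives, check it against sex, body size and staining batch. Guppies vary in opsin expression, so individual differences are plausible, but five fish can't establish two types.

The best next experiment is to map the other eye of each fish, if you have it, all in one batch. If your opsin labels virtually every cone of a recognizable type, leave those retinas unhybridized and count that type by morphology. If it labels only a subset, hybridize them and treat densities as probable underestimates. Agreement between eyes would point to biology. Otherwise, run both eyes from about five new fish of each sex, nicking the dorsal margin before removing each eye and counting blind.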